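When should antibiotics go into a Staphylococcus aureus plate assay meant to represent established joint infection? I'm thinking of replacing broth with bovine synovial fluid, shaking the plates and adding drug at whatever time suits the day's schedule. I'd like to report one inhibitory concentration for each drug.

Let aggregate size decide. Under those conditions S. aureus forms microscopic clusters that grow visible within hours, so a shifting schedule tests shifting populations. Real infections can include both sizes. Bovine fluid can push inhibitory concentrations roughly 4–30 times above broth, and later dosing typically raises them further.

Experience differs among labs, so follow your isolate in your fluid by microscopy first. Then dose each size at equal bacterial loads, including broth and fluid controls treated immediately. Report one value if inhibition and killing match across sizes, and otherwise report both.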